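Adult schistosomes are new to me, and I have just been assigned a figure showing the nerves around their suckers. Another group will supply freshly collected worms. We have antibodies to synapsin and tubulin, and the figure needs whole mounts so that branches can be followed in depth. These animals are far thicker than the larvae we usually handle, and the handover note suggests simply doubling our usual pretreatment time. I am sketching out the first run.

That pretreatment is Proteinase K, and doubling it could cost me the very structures I need. In cercariae it compromises synapsin staining, probably through epitope loss, and even a short digest often leaves tubulin visible in flame cells but absent from nerves. In a thick worm, I could easily mistake that for poor penetration.

My starting condition will be the enzyme-free larval one: 2 hours in 4% formaldehyde, a rinse, and 20 minutes in 1% SDS in PBS, followed by normal blocking and antibody incubations.

It is not established for adults, or for synapsin antibodies other than the Drosophila monoclonal, so I need a comparison. Half the fixed worms will instead get 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBS containing 0.3% Triton X-100, then a 10-minute post-fix in 4% formaldehyde.

Using identical imaging settings, I will assess ganglia, sucker nerves and flame cells individually, since overall brightness could favor the wrong tube. Whichever target proves most fragile will dictate the preparation for any double stain.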